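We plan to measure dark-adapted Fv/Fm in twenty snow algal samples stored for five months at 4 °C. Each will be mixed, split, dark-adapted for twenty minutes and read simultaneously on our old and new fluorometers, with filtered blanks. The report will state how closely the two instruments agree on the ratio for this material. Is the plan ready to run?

Most people would worry about samples changing between readings, but your simultaneous measurements take care of that.

What catches my eye is a preliminary signal being read in material whose full function may have lapsed. Such signals exaggerate success when taken as proof of the end result. In gene editing, a reporter with its own promoter can light up many cells that make almost none of the corrective protein. Likewise, long-stored algae can keep an Fv/Fm near 0.5 without measurable electron transport, so calling them active requires a rapid light curve.

That may well describe your samples, but your report concerns agreement on the ratio itself. Both instruments see the same material, whether or not it can sustain photosynthesis. Go ahead: subtract the blanks, calculate (Fm − Fo)/Fm, plot each pair's difference against its mean, and report the average offset and spread.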